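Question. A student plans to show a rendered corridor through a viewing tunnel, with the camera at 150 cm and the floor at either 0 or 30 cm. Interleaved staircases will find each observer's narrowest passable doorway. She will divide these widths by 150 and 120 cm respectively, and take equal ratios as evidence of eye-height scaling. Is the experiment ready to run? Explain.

Model answer. The hypothesis concerns a perceived quantity, but the divisor comes from the stimulus specification. Any mismatch between the two that varies across conditions will appear as an experimental effect.

Here, perceived eye level need not sit at the vanishing point, and it can rise with the floor, although why is unknown. Observers may therefore lose less height than she subtracts. Her raised-floor ratio could be inflated, falsely suggesting that scaling fails.

She must first add a measurement of subjective eye height for every person in both scenes. After the staircases, under identical viewing conditions, observers should set a horizontal line to eye level six to ten times, alternating high and low starts. Its mean screen height above that scene's doorway base, multiplied by simulated doorway distance over screen distance, supplies the second divisor. She should report both ratios with confidence intervals.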